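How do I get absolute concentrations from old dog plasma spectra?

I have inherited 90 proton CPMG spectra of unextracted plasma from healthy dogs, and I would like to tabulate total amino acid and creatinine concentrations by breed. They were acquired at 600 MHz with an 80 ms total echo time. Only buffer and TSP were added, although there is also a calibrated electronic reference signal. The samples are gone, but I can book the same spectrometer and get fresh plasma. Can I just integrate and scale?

Integration alone will underestimate many totals because CPMG suppresses protein-bound signal. Expect losses of up to about 30% for many metabolites and up to half for lysine. Under fast exchange, binding broadens the surviving peak in step with the loss, so your files contain what you need to correct it.

1. Calculate visible concentrations against the electronic reference, allowing for dilution. Avoid TSP, which binds albumin.
2. In every spectrum, measure the full width at half maximum, in Hz, of one resolved line per metabolite. Deconvolve multiplets and overlaps, and inspect the fits. Take most care here, since an error of 0.1 Hz changes the multiplier by about 0.06.
3. Measure formate's width, which tracks shimming because formate does not bind protein. You added none, so look for a clear endogenous peak near 8.45 ppm. This substitute is plausible but untested.
4. Record well-shimmed, protein-free standards of your metabolites and formate, matching the original buffer, temperature and apodization. Measure the same lines.
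5. For each sample, calculate shim = sample formate width − standard formate width.
6. For each metabolite in it, calculate broadening = sample width − shim − standard width. Clearly negative values suggest a faulty fit or reference.
7. Calculate total = visible × (0.567 × broadening + 0.9984). For example, a 1.60 Hz line with a 0.20 Hz shim term and a 1.00 Hz standard has 0.40 Hz of broadening, turning 80 µM into 98 µM.
8. Check the procedure on fresh dog plasma, comparing corrected intact aliquots with methanol extracts. Corrections below about 10% may not improve accuracy.

The coefficients are empirical, from one spectrometer at your settings, and other settings need recalibration. Do not add a T₂ correction, which would count the loss twice. Incomplete T₁ recovery remains uncorrected.

You cannot recover peaks that vanish, as tryptophan's can, and the approach fails with slow exchange or unresolvable overlap. Valine, leucine and isoleucine may remain low because they stay flexible when bound. Label your table as linewidth-corrected estimates of total concentration.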